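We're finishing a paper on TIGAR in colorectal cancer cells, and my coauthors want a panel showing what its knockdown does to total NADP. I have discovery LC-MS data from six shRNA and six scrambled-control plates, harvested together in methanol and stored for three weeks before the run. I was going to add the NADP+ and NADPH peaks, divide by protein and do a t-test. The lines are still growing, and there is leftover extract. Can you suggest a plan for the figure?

That quick calculation could show a rise where the pool really fell, or the reverse. Both cofactors can degrade and interconvert during ordinary extraction and storage. Knockdown may change the extract's chemistry, so losses and ion suppression need not cancel against matched controls. Evidence on the cause and frequency of these errors is limited, which is why you should check your own system. Unless your workflow was already validated for both forms in similar samples, use the growing cells. Calibrating leftovers cannot bring back lost material.

1. Inspect nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions in your existing data. Treat inconsistency as a warning, and continue even if everything fits.

2. Seed about five replicates per line, with additional wells for protein and spikes.

3. Aspirate the medium and immediately add cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Leave on ice for about three minutes, then add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Take the most care here, since acid stops enzymes but destroys NADPH if left too long. Centrifuge cold.

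4. Run targeted LC-MS the same day, with a separate, fresh standard curve for each form. Ideally, include isotope-labeled internal standards at extraction.

5. For the spike wells of both lines, add NADP+ or NADPH individually to the extraction solvent. Recovery equals (spiked result − unspiked result) / amount added. Look for conversion into the other form, and require any recovery gap between lines to be well below your effect.

6. Plot (moles NADP+ + moles NADPH) / protein for every replicate, with the fold change, its confidence interval and both individual forms. If the discovery data disagree, use the validated result and mention the discrepancy.

7. If the answer is disputed, label overnight with [1,2-13C]glucose, since TIGAR influences the pentose phosphate pathway. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis. It speaks to NADPH production without measuring pool size. If feasible, also test whether TIGAR overexpression reverses the effect.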